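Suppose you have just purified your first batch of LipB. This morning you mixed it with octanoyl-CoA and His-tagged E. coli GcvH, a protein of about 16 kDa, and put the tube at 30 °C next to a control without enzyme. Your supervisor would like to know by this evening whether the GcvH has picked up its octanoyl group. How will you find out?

Quench both samples in SDS loading buffer and run ordinary 12% SDS-PAGE, with apo-GcvH alongside. Look for a new band below the apo band, because that is your product. You may object that an extra 126 Da should be invisible, and should, if anything, slow the protein down. But small acidic proteins bind SDS poorly, and mass predicts their migration badly. Octanoyl-GcvH runs visibly faster, although the exact cause is unproven. Expect a clearer separation here than on a 12% native gel, and trust your controls over the ladder.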